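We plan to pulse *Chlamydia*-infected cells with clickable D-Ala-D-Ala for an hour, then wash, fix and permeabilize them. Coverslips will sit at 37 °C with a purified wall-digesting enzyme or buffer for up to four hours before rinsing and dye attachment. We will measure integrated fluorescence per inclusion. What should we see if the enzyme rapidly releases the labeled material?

You are judging removal from what is left, which can mislead when material is both arriving and leaving. A tagged protein, for instance, can deliver cargo efficiently into plant peroxisomes yet be scarce there, possibly because it is destroyed or exported after entry. Living *Chlamydia* pose the converse problem, replenishing their wall label from retained probe so that rapid loss goes unseen.

Replenishment requires active wall synthesis, however, and your bacteria will be fixed before the incubation starts. Any leftover probe has no way of being built in.

Expect fluorescence to fall with enzyme and stay roughly level in buffer. Run the experiment as planned, expressing each point relative to its buffer control. If that ratio stays flat, you can conclude that the enzyme releases little label under these conditions.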